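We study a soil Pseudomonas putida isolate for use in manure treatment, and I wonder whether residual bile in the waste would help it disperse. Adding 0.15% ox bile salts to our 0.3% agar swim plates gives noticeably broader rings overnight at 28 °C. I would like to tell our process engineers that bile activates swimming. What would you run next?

First establish whether the bacteria changed at all. That much bile can loosen dilute agar and let rings broaden without any activation. Evidence across bile products is lacking, so see whether beads sink farther in your sterile bile plates.

Next, raise mid-log cultures with and without bile, rinse gently, and promptly inoculate a single batch of bile-free plates, giving both equal resistance. Compare the earliest measurable rings. Matching rings could mean that the response faded after rinsing, so compare swimming microscopically in both original broths before advising the engineers.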